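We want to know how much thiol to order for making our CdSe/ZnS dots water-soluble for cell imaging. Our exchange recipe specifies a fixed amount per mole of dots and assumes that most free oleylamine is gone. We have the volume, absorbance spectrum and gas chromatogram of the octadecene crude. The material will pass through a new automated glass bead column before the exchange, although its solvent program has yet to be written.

The thiol requirement is r × n, where r is your recipe's molar ratio and n is the moles of dots leaving the column. Since n equals the amount fed multiplied by recovery, your order depends on capture.

It is tempting to program ethanol first, as for centrifugation. Yet the resulting agglomerates have no grip of their own on beads, and less oil stays on the packing. That oil is what retains dots. Under methanol it persists as a second liquid, wetting hydrophobic beads with a ligand-rich film from which impurities can be extracted. Hence methanol must come first, with the more aggressive ethanol reserved for a brief finish.

1. Confirm in a vial that crude, methanol and beads give a fluorescent bead coating under ultraviolet light.
2. Fill the column with nonporous octadecyl-silanized beads of 70–110 μm. Measure VE, the volume carrying out 99.5% of a dye pulse's integrated signal.
3. Flush with methanol, then feed methanol and crude together at no more than 10 mL/min. Begin with 2 mL of crude for a 24 mL column, leaving the last quarter dark. Leakage calls for a wetting check and a smaller load.
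4. Pass about 2 VE of methanol, followed by about 0.5 VE of ethanol. Stop the ethanol early if the outlet glows.
5. Collect the dots in hexane.
6. Calculate n = AV/(εl), where A is dilution-corrected first-exciton absorbance, V is product volume in liters, ε is molar absorptivity and l is path length. Multiply by r, then scale to your total crude volume.

For a provisional order, allow for losing about a fifth of the dots. That estimate has thin support, so replace it with your own measurement. Check quantum yield and repeat the gas chromatography too, because one pass cleans about as well as one precipitation, and your exchange may need more.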